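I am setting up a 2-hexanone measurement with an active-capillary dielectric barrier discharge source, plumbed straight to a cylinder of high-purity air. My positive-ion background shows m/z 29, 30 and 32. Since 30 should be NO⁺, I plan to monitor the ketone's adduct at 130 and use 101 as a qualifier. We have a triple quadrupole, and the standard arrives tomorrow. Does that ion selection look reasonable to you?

Expect both channels to be weak. Your background indicates very dry gas, in which m/z 29, probably N₂H⁺, can dominate ionisation despite the NO⁺. The proton affinity gap between a ketone and N₂ is about 830 − 494, or roughly 335 kJ/mol. That shatters MH⁺ without collision energy, giving mainly 45 and 55.

For quantitation, bubble about three quarters of the inlet flow through pure water, hold it steady for at least eight minutes, and confirm that the blank shows water clusters at 37 and 55. Then monitor 101 and its hydrate at 119.

The mechanism is inferred from limited evidence, so test it. Fragment humid 101 at about 20 V in argon, then record a stabilised dry scan at the same source settings. Matching major fragments with little 58 support dissociative protonation. You can also react 29 with CO₂ at zero collision energy, where a product at 45 supports N₂H⁺ without excluding some HCO⁺. Keep the dry and humid references apart.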